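Most psychologists would assume that a quiet nature film leaves a viewer's state of mind alone. But watching one by oneself in a dim room increases feelings of detachment, possibly through passive immersion. Used as the control for a procedure that induces detachment, it makes that procedure look feeble. Any comparator with the treatment's own tendency will do this.

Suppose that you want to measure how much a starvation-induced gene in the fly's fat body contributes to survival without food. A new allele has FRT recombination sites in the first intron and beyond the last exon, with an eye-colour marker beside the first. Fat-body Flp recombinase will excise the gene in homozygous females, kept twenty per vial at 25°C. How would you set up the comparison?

The convenient reference, omitting Flp, still contains an intervention, and any harm from that would be deducted from your answer.

| Psychology | Flies |
|---|---|
| Induction procedure | Excision |
| Supposedly neutral film | Unexcised allele |
| Viewer before the film | Wild type |

If the insertion reduces expression, you will underrate the gene. That needs checking in these flies, and it is a known fault of the mouse Atf4 floxed allele MGI:4360510, whose cassette disrupts the first splice donor and creates a null without Cre.

Begin by sequencing both insertion junctions. Then starve Flp-free homozygotes and background-matched wild types, and compare survival and fat-body protein. If they match, and Flp removes the protein, use siblings with and without Flp. Keep wild types throughout if expression is partial, and replace the allele if there is none.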